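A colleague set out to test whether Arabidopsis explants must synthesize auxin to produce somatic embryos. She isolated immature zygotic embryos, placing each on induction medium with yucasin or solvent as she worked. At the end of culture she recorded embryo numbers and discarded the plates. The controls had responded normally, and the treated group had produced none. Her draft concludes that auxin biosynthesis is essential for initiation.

A dead explant and a living one that cannot form embryos both score zero. Yucasin applied straight after dissection can kill all the explants, and healthy solvent controls cannot exclude that. With no survival record, her result is inconclusive. She should repeat the experiment, giving every explant one day on induction medium without yucasin before moving both groups to their treatments, and confirm survival before interpreting the counts. Since this lethality is known from just one laboratory, a directly exposed plate alongside would be a useful check.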